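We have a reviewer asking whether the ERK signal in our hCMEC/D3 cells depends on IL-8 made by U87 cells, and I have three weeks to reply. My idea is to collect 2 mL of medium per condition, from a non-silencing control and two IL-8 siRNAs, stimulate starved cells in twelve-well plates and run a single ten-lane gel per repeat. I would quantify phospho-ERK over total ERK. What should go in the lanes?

Use eight lanes: a ladder, a serum-free baseline, your three media undiluted, and the same three at 1:20. The last three matter most. This medium triggers ERK even at 1:50, so undiluted samples might look alike despite efficient silencing and lead you to send the reviewer a false negative. At 1:20, expect the knockdown to weaken the band without abolishing it.

Collect from matched numbers of U87 cells, and save an aliquot to verify each knockdown by ELISA. For each diluted well, combine 50 µL of conditioned medium with 950 µL of serum-free medium, and give each undiluted well 1 mL. Lyse at 5 minutes. Compare lanes of equal strength, and put both sets in your reply.

Order recombinant IL-8 and a neutralising antibody now, given your deadline. Should both sets be flat, try a dilution that gives a submaximal control band, followed if necessary by antibody preincubation at 2 µg/mL. Should only the diluted set separate, replenish IL-8 to its level in the 1:20 control. If the band recovers fully, tell the reviewer that IL-8 accounts for the difference at that dose.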